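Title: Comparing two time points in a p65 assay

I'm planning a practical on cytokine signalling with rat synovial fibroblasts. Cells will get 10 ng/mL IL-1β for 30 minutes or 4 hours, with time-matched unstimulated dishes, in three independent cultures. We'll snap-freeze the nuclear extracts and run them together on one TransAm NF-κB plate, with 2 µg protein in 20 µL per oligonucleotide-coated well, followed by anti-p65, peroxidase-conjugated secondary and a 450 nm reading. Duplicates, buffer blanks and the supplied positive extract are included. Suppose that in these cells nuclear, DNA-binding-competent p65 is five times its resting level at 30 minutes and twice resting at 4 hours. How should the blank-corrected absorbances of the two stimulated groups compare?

Let's imagine that the blanks are low, the positive extract is bright, and we still get the comparison wrong. What could those controls have missed?

One candidate is protein sticking to the plastic or DNA regardless of sequence, which a buffer blank cannot reveal. But a stuck protein only produces colour if our antibodies recognise it, so most nuclear protein is invisible. Stray p65 would have to survive washing in amounts rivalling p65 bound to its high-affinity site, which is unlikely with blocked wells, the kit's binding buffer and only 2 µg of extract. With equal loading, any general background should also be similar across groups, shrinking the fold changes a little without changing their order. Competition with free wild-type and mutant oligonucleotide would demonstrate specificity nicely for the students, but our prediction doesn't depend on it.

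The other candidate is saturation, since a bright positive control doesn't establish linearity. To erase the difference, even the 4-hour sample would have to approach the ceiling. Our load is at the low end for this assay, so that is unlikely provided we stop development while the strongest wells are still medium blue.

So we expect the 30-minute group to read clearly higher, at roughly 2.5 times the blank-corrected absorbance of the 4-hour group. If resting extracts gave an illustrative 0.15, we would see about 0.75 and 0.30. Residual background might pull the ratio slightly below 2.5, but both groups should exceed their time-matched controls.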